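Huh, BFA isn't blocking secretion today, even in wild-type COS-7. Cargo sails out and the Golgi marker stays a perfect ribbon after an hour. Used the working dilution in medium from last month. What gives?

Your BFA has most likely gone off. It isn't reliably stable for a month in medium, where its lactone ring can hydrolyse. COS-7 cells are normally sensitive, so an intact ribbon after an hour means they saw little or no active drug.

Discard that medium and dilute your stock into warm medium just before use, to 5 µg/ml (about 18 µM). That is 1:1,000 from a 5 mg/ml stock in DMSO or ethanol. At 37 °C, you should see Golgi tubules within about 5 to 10 minutes, and Golgi enzymes should be largely in the ER by 30 minutes. Pretreat for 30 minutes and keep BFA in every wash and chase, because its effect reverses quickly.

If a fresh dilution also fails, suspect the stock or the arithmetic. Check for precipitate, warm and mix it, and make sure µg/ml and µM haven't been swapped. The quickest way to separate these possibilities is to run four wells for 30 minutes, with vehicle, the old medium, a fresh dilution of your stock, and a fresh dilution from a new or borrowed vial. If both fresh wells respond, the old medium was the problem. If only the new vial works, replace your stock.

Score a Golgi enzyme such as mannosidase II or galactosyltransferase if you can. GM130 ends up in scattered puncta, and TGN markers can collapse near the centrosome, which is easy to mistake for a surviving Golgi.

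Should even new BFA fail, try 10 µM golgicide A, which also inhibits GBF1, and test a fresh thaw of cells. Some lines, including MDCK and PtK1, have BFA-resistant Golgi, so a mix-up would be worth checking at that point.

For next time, keep small single-use aliquots of stock at −20 °C, tightly capped, and glance at one treated well before committing to the full secretion assay.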